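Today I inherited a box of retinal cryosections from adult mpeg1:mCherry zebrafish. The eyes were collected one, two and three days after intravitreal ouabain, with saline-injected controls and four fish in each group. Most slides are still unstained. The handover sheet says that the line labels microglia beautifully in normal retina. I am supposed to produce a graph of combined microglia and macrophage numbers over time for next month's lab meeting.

My first thought is to count red cells, but good labelling in normal retina tells me little about these eyes. During the first three days after a lesion, many cells that look like macrophages lack mCherry. I would undercount the injured groups while getting the controls right. Requiring mCherry plus a second marker would lose the same cells.

I will therefore stain for L-plastin with a far-red secondary and count every intact DAPI nucleus enclosed by labelled cytoplasm, ignoring engulfed pyknotic nuclei. I need three or four non-adjacent sections per fish. Since the tissue swells and thins, I will report 100 × count / length in µm, measured along the base of the outer nuclear layer.

L-plastin labels other leukocytes too, so each day needs neighbouring sections stained for Mpx and with H&E. Scarce neutrophils and mostly vacuolated, debris-laden cells would support my interpretation. Otherwise I will report total leukocytes.

The reporter's shortfall is not well quantified, so I will also calculate 1 − (double-positive cells / L-plastin-positive cells) for each day.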